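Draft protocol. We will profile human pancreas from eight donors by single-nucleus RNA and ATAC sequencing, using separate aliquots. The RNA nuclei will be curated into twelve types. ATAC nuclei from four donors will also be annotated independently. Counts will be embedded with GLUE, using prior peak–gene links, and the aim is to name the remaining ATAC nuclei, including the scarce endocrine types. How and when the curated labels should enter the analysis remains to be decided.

Comments. The open step determines whether categories drawn from one assay get to shape coordinates that both must share. Letting them do so is attractive, because the categories become tidier. However, tidiness on the teaching side need not carry across, and probably comes at some cost to alignment when the receiving side varies in different ways.

Here the temptation would be to train a classifier of the twelve RNA types inside GLUE. That addition usually brings integration methods no benefit, and in GLUE it tends to reduce accuracy even on shared types. You could get cleaner endocrine RNA clusters while misnaming more of their ATAC counterparts. Bring the labels in after integration, as follows.

1. Train GLUE without labels, and do not binarize the counts.
2. Fit a 30-neighbour classifier to the RNA embedding and apply it to the ATAC nuclei.
3. Score the annotated ATAC nuclei by mean recall across shared types, so that scarce types count equally.
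4. If you wish to test supervision, add λ times the RNA cross-entropy to the original loss. Use λ = 0 as the control, with identical seeds and readout.
5. Choose λ on two annotated donors and evaluate it on the other two. Adopt it only if the gain exceeds the variation among runs.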